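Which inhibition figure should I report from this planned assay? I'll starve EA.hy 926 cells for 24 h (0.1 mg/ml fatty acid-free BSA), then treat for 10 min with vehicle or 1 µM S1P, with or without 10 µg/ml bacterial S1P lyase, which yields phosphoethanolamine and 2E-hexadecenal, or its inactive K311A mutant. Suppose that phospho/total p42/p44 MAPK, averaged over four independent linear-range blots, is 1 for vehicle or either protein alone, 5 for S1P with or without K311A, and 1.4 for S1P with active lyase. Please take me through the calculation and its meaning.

Only the wells with S1P and active lyase generate hexadecenal, so the protein-alone controls do not cover its effects on MAPK. However, it cannot exceed 1 µM, and its stress signalling generally involves JNK at roughly tenfold or higher concentrations. Appreciable p42/p44 activation within 10 min is unlikely, and it could account for no more than the residual 0.4, making your figure slightly conservative.

Subtract the baseline first. S1P gives 5 − 1 = 4, and S1P with lyase gives 1.4 − 1 = 0.4, so inhibition is 100 × (1 − 0.4/4) = 90%. Report 90% inhibition of S1P-induced phosphorylation, with the variation across your four experiments. Since K311A has no effect, the inhibition depends on catalytic degradation of S1P.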